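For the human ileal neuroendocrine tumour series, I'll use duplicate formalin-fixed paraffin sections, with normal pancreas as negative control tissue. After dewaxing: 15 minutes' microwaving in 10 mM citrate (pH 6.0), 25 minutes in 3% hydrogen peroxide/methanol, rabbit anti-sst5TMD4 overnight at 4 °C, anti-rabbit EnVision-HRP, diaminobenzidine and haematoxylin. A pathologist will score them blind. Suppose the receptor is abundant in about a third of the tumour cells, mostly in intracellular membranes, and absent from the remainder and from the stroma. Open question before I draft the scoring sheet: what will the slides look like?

The appearance depends on whether the antibody can reach its target and whether anything else deposits brown pigment. Sectioning opens the cells, processing extracts much of their membrane lipid, and citrate heating reverses enough formalin masking for many receptor epitopes to be recognised. An abundant protein in intracellular membranes should therefore be accessible during an overnight incubation.

Endogenous peroxidase could produce staining without the primary antibody, particularly in red cells and the eosinophils of ileal mucosa. However, fixation, heating and 25 minutes in 3% peroxide/methanol should leave very little activity. Any residue would appear in recognisable blood cells and would hardly mimic a third of the tumour.

Sticking of the detection reagent is also possible, but an anti-rabbit polymer has little reason to bind human tumour cells selectively. EnVision is biotin-free, so endogenous biotin exposed by retrieval cannot contribute. To alter scoring, background would need to approach the intensity of an abundant target, whereas a faint haze is the most that is likely. A tumour section with the primary omitted would check both sources more directly than the pancreas does.

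The slides should therefore show clear brown cytoplasmic staining in about a third of the tumour cells, probably granular and sometimes concentrated beside the nucleus, with little crisp outlining of the cell surface. Positive cells may be scattered or grouped within the nests. The remaining tumour cells and stroma should show only the counterstain, with blue nuclei, and the pancreas should be essentially unstained provided it lacks the variant. The scoring sheet should record percentage of positive tumour cells, intensity and location, with cytoplasmic and surface staining entered separately. Cytoplasmic staining must count as positive, since a membrane-only scheme of the kind used for sst2 would undercall these tumours.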